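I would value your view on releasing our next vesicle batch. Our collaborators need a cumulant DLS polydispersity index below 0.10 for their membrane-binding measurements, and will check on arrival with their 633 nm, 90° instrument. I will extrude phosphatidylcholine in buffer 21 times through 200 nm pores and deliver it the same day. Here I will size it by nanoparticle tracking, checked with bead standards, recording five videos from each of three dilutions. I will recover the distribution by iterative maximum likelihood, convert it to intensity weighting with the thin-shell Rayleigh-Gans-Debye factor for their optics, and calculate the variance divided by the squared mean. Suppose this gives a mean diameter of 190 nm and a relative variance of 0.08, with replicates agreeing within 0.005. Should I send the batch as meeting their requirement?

Agreement within 0.005 tells you that sampling noise is small beside your margin of 0.02. The beads check the size scale, maximum likelihood deals with broadening from short tracks, and same-day delivery leaves phosphatidylcholine little time to change. The thin-shell weighting is also reasonable, although some vesicles made through 200 nm pores will have more than one bilayer.

Is your 0.08 the number their instrument will report, though? A cumulant fit estimates the relative variance of decay rates, which scale with inverse diameter. That equals the relative variance of diameter for a lognormal distribution, but not in general. A gamma distribution with your mean and variance gives about 0.095. Shape matters here because, at their wavelength and angle, shell scattering falls to zero near a diameter of 340 nm. This trims the large side of your distribution while leaving the small, fast vesicles that broaden the decay rates.

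You could remove that mismatch by recalculating in terms of diffusion coefficients, but you would still have a prediction of an ideal measurement. Tracking can miss dim, small vesicles and rare large objects, and reweighting cannot restore particles that were never recorded. The reported cumulant index also depends on baseline, noise and fitting range, so that even nearly uniform beads commonly return a few hundredths. Nothing in your plan compares the calculated index with a measured one for vesicles, and your replicates would all share any offset.

These effects need only add 0.02 for a batch you have certified to fail on arrival. It may well pass, but I could not tell you so with confidence, and the requirement is written in terms of their reading.

I would not send it as meeting the specification on this evidence. Take an aliquot over first, have them run replicate measurements with their usual dilution and fit settings, and release the batch if the index is below 0.10. They intend to make that measurement anyway, so it should cost very little time.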